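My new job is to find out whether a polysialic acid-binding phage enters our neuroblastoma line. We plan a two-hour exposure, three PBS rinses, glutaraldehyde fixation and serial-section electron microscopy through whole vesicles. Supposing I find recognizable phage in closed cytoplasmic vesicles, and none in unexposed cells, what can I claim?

Gentle rinsing leaves things attached, and attached things are easily booked as contents. Selenite on saline-washed algae, for example, ends up in the extract and is called intracellular. If I were titering lysates, surface phage would inflate my count too. I'd need soluble polysialic acid washes and an unlysed subtraction, since neither acid nor protease reliably eliminates it.

But that confusion depends on a method blind to position. My sections resolve the membrane, and following a whole vesicle distinguishes it from a pocket open to the surface. Outside phage will be visibly outside. I could conclude that the phage enters these cells, so the PBS rinses can stay, though I may need gold labelling to recognize the phage, which can have too little contrast inside vesicles.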